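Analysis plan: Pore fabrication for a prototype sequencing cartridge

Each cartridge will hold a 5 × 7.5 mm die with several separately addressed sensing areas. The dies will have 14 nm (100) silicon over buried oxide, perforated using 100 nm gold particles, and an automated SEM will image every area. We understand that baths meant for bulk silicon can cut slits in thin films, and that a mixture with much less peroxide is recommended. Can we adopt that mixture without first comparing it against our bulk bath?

Yes. Gold of 40–200 nm on 12–18 nm (100) silicon over oxide gives round pores in about 19 M HF with 20 mM peroxide, and our particles and film both fall within those ranges.

An excess of HF alone would not secure that result. With 155 mM peroxide at the same HF strength, 200 nm gold tunnels sideways along an 18 nm film and leaves slits below 10 nm in width and up to micrometers in length. A partial reduction to 80 or 40 mM does not make round pores dependable.

Fabrication and analysis will proceed as follows.

1. Trained staff will work under full HF precautions, as small skin exposures at this concentration can cause death.

2. For each session they will freshly combine 4 mL of water, 8 mL of 49% HF and 25 µL of 30% H2O2. This 160:320:1 mixture fixes both the peroxide concentration and its ratio to HF.

3. Each die will be taped on the back, exposed to 20 µL for 60 seconds, rinsed and dried. The gold will detach, leaving pores about 4–5 nm wide.

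4. As routine inspection, the SEM will collect fields several micrometers wide. Circular oxide undercuts of about 200–300 nm will be used to locate pores, and will not be reported as pore diameters.

5. Features will be classed as pores, pores with tracks, or slits. Some tracks are normal with this recipe and will not trigger a change of bath.

6. Should a die show slits in place of pores, our first attempt at a correction will be 12.5 µL of peroxide in the same mixture, followed by a check that pores still open.

We will use 160:320:1 from the first die onward, with no preliminary comparison of baths.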